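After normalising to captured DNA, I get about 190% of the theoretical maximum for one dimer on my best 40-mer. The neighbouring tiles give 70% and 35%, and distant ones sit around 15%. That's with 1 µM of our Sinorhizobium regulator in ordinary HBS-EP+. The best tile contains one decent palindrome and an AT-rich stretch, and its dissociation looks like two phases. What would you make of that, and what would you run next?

My best bet is two dimers on that tile, one bound tightly at the palindrome and another more weakly, perhaps on the AT-rich stretch or a degenerate second site. Subtracting the 15% background leaves about 175%, and two sites would explain the two dissociation phases. The neighbours probably carry parts of the same region. However, 1 µM is high enough for a second dimer to load nonspecifically beside the first, so I wouldn't claim two operators yet.

Check the calculation first, because using the monomer mass would turn one dimer into 200%. Make sure, too, that the DNA mass includes any capture overhang. If you left out the correction of about 0.78 for DNA's higher response, your true occupancy is higher still.

Next, run a threefold dilution series from about 1 nM to 2 µM on the best tile and a distant one. Capture only 50 to 100 RU of DNA and flow at 50 µl/min to limit rebinding, which can also make dissociation look biphasic. Inject for long enough to approach a plateau. A shoulder near 100%, followed by a plateau near 200% as the fast phase grows, suggests a strong and a weak site. A continuing climb on both tiles suggests nonspecific loading, which 250 to 300 mM NaCl or about 20 µg/ml poly(dI-dC) should suppress.

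The most telling experiment is to compare three variants of the same length, with the palindrome disrupted, the AT-rich stretch replaced, or both. If replacing the stretch gives about 100% and a single phase, you have located the second site. If disrupting the palindrome removes nearly everything, either the second dimer depends on the first, or the protein binds as a tetramer. SEC-MALS will show whether it is already a tetramer in solution. If yours is a MarR-family protein with a cysteine, disulfides could also be linking dimers, since HBS-EP+ has no reductant. Your low background makes that less likely, but you can check by pre-reducing the protein and repeating the best tile with fresh 1 mM DTT in the running and dilution buffers.

If things remain ambiguous, look for two successive complexes in a gel shift and map them by DNase I footprinting. Meanwhile, rescreening the tiles at 50 to 100 nM should sharpen your map.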